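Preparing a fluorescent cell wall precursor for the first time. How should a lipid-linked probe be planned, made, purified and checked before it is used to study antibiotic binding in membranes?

Choose the label position first, away from where your antibiotic binds. For lipid II, the stem lysine is convenient but can hide clustering by stem-binding compounds. Unless membrane data show the stem is uninvolved, label the tail's far end. NBD suits binding assays and confocal snapshots, while Atto 488 suits longer imaging.

Incubate UDP-MurNAc-pentapeptide, UDP-GlcNAc and undecaprenyl phosphate (omega-azido for tail labelling) with Micrococcus flavus membranes, magnesium and Triton X-100 near pH 8, optimising detergent on a small scale. Extract with butanol and pyridinium acetate, then purify on DEAE cellulose. Make native lipid II alongside. Attach NBD-alkyne to the azide by copper-catalysed click chemistry. For lysine labelling, remove ammonium salts and use the dye's NHS ester. Repurify by reversed-phase HPLC.

Confirm identity by mass spectrometry, absence of free dye by TLC, and concentration by phosphate assay. Store aliquots dark at −80 °C, avoiding acid, which cleaves the pyrophosphate. Finally, since either label could interfere, compare labelled and unlabelled material in liposome binding for each antibiotic family, and check assembly without dye by AFM.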